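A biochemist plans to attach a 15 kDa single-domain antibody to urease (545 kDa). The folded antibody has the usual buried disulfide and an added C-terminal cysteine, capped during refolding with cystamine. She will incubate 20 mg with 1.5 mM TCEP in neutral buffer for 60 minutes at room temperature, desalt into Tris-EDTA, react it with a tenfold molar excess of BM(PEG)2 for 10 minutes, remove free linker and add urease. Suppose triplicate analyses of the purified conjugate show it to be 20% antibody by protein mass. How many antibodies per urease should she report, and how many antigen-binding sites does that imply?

Let's follow the antibody through. It first spends an hour in TCEP, which readily removes the exposed cysteamine cap. Could its core disulfide open too? That would have to happen in a sizeable fraction of molecules to matter, but the bond is buried, TCEP is bulky and charged, and we have neither heat nor denaturant. We expect the fold to stay intact.

Desalting then removes TCEP and cysteamine, while EDTA slows reoxidation. Next, the free cysteine meets a tenfold excess of linker, which favours one linker per antibody over dimers. The remaining maleimide hydrolyses over hours or longer near neutral pH, so it should survive prompt cleanup and react with urease thiols. Any losses here lower the loading, which we measure afterwards anyway. The antibody ends up tethered by its tail, away from its binding loops.

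Now we can count. With 20% antibody and 80% urease, each 545 kDa of urease carries 545 × 20/80, or about 136 kDa, of antibody. Dividing by 15 gives 9.1.

She should report an average of about nine antibodies per urease, or 1.5 per subunit of the hexamer. Each single-domain antibody has one binding site, so that implies about nine antigen-binding sites per conjugate.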